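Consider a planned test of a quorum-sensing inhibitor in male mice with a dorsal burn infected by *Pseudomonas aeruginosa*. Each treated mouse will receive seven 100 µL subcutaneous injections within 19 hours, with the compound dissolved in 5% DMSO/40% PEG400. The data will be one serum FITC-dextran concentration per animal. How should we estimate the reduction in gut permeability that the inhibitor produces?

Most people would subtract the treated mean from the mean of untreated infected mice. To see what that measures, call the untreated mean U. Each injection delivers fluid, solvents and drug, so let F, S and D be the further reductions as each is added:

Saline mean = U − F

Vehicle mean = U − F − S

Treated mean = U − F − S − D

Untreated minus treated therefore equals F + S + D. Under these conditions, F + S is about half of U, so an inactive compound would look impressive. How that half divides between fluid and solvents is unresolved.

Vehicle minus treated equals D, the drug's benefit in this formulation, whatever the division. The cancellation requires identical volume, site and schedule. With less leak left to reduce, you may also need more mice.

The same equations give a drug-free pilot to run before reformulating. Uninjected minus saline estimates F, and saline minus vehicle estimates S, without revealing how the solvents act. Try another vehicle if S is large enough to matter, and always report the drug's effect against its matched vehicle.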